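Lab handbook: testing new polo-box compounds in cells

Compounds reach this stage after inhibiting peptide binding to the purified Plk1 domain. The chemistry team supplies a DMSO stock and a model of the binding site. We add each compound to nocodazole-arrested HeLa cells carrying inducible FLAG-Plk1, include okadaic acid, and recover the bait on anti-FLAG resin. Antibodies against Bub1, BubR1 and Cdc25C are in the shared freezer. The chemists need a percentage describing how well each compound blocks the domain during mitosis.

All three freezer antibodies recognize partners that are known or thought to be primed by Cdk1. Because Plk1 promotes Cdk1 activation, an inhibitor may erase their docking sites. Allow for an indirect loss of about a third to more than half, even with nocodazole and okadaic acid. Halved recovery would make a 50% block look like 75%.

1. Obtain an antibody that detects phosphorylated PBIP1/CENP-U. Plk1 primes this partner itself, so its docking site does not rely directly on Cdk1.
2. Build a resistant bait by changing a compound-contacting residue. F559D suits the allosteric W410/F559 pocket, but compounds that bind elsewhere need their own mutations.
3. Test the purified mutant for phosphopeptide binding and resistance. It must hold partners in the compound's presence to reveal losses from other causes.
4. Process both bait lines with and without compound, keeping some of every lysate. Each line needs its own DMSO reference because mutation can alter affinity.
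5. Resolve the PBIP1 forms and measure the slow band, since this is the species that co-precipitates. Subtract background and divide by precipitated FLAG signal to get R, which corrects for bait recovery. Then F = R(compound) / R(DMSO), and apparent inhibition is 1 − F.
6. Measure slow and fast PBIP1 separately in the lysates, and cut the time or dose if the slow form diminishes. Polo-box ligands can change Plk1 kinase activity, and neither steady total PBIP1 nor the resistant control proves that wild-type cells kept priming it.
7. Look for reduced F with wild type and F near 1 with the mutant. Losses from a fully resistant bait must be indirect or off-target. The adjustment 1 − F(wild type) / F(resistant) is available but unvalidated, and assumes the same multiplicative indirect effect in both lines.
8. Reprobe the mutant lanes for BubR1. The feedback explanation is unproven and results elsewhere are mixed, so check the effect for each compound.

This procedure does not assess phosphorylation-independent partners such as β-catenin.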